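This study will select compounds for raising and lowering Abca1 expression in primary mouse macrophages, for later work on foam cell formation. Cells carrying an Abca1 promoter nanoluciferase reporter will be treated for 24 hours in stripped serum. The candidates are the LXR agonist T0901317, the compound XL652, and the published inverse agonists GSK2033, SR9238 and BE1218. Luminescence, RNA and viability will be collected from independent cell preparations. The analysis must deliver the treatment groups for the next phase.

The direction in which an LXR ligand moves a promoter depends on the coregulator complexes it favours, and these differ among close analogues. In astrocytoma cells, BE1218 can partially activate an ABCA1 reporter that its relatives GSK2033 and SR9238 suppress. That evidence is limited to tumour lines and conflicts with earlier reports. Neither it, the published labels nor the scaffold will therefore fix our macrophage groups.

1. We will obtain concentration-response curves in the macrophages and their intended medium, alongside vehicle and T0901317. Dosing will start at or below 1 µM, because SR9238 and XL652 can activate nanoluciferase readouts spuriously at higher concentrations.

2. The deciding measure will be 100 × (compound − vehicle)/(T0901317 maximum − vehicle), with its sign retained. Plateaus near 100 will denote full agonists, lower positive plateaus partial agonists, and negative values suppressors. Groups will follow the response at the working concentration, and differences within replicate error will remain unranked.

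3. SRC1 coactivator recruitment to both isoforms will be measured by TR-FRET as corroboration. LXRβ potency is the better provisional guide to ABCA1 potency, although this needs checking in macrophages. Efficacy will come from cells, since full recruitment can accompany partial induction.

4. Non-recruiters will be retested against 3 µM 24-hydroxycholesterol to detect antagonism. Corepressor assays alone will not assign direction, because SR9238 displaces corepressors yet suppresses transcription.

5. Assignments will be confirmed against endogenous Abca1 transcripts and viability. A signal below vehicle will be reported as suppression, since antagonism of endogenous sterols remains possible in stripped serum.

6. Attribution to LXR will allow for PXR activation by T0901317 and reported PXR, FXR and RXR activation by GSK2033.

The resulting groups will apply to this promoter in these cells. Other promoters and animal work will require fresh checks, and hepatic lipogenesis will require its own assay.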